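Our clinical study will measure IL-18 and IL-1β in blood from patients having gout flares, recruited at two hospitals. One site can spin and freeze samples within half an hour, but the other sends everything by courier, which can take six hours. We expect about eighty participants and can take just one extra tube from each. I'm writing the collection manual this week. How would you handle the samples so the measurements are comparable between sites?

I'd give both sites the same delay, using chilled EDTA blood spun about six hours after collection. Otherwise, any change during transport will look like a difference between hospitals. If the courier site can get a small centrifuge and freezer, spinning within 30 minutes at both is better still.

Collect one 6 to 10 mL EDTA tube, invert it eight times and immediately put it at 2 to 8°C to limit cytokine production. Ship with a temperature logger, avoiding contact with frozen packs. At five to seven hours, spin at 2,000 g for 15 minutes at 4°C, take the plasma well clear of the buffy coat, and freeze 300 µL aliquots at −80°C. Record draw, spin and freeze times, haemolysis, flare onset and treatment.

At the fast site, split the first ten patients' tubes between immediate and delayed processing. This shows what the delay does without needing extra blood. If results shift consistently by more than about 20%, arrange local spinning.

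Choose the IL-1β assay now, because plasma levels are often below 1 pg/mL even during flares, and you will probably need an ultrasensitive platform such as Simoa. Total IL-18 is measurable by ordinary ELISA, and adding IL-18 binding protein lets you estimate the free fraction. Run first-thaw aliquots in one laboratory with one kit lot, mixing sites on every plate.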